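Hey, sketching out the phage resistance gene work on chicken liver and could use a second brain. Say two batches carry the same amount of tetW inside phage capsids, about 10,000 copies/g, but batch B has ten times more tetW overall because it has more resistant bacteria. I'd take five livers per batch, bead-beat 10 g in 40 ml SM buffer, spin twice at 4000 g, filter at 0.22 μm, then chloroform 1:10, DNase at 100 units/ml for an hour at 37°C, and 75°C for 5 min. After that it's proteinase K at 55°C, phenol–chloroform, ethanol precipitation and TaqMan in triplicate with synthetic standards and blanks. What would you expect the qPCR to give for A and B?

The thing I'd think through is whether B's extra bacterial tetW could reach the final extract, since bead-beating will release some DNA and that can pass a 0.22 μm filter. But it has several steps to survive. The spins and filter remove intact bacteria and much of the debris, chloroform disrupts membrane vesicles that might shelter DNA, and an hour with 100 units/ml DNase is a substantial digestion, with magnesium supplied by the SM buffer. Capsid DNA stays protected until after you've heat-inactivated the enzyme.

As a rough illustration, suppose B held a million bacterial copies/g, a tenth reached the filtrate, and 1% of that survived digestion. That would add 1,000 copies/g to your 10,000, which is lost in ordinary qPCR scatter. Making B look several times higher would take a far heavier load or a largely failed digestion, and a tenfold difference in total tetW doesn't imply either.

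Your 10,000 copies/g works out to roughly 2,000 per ml of homogenate, so extracting a millilitre into 50 μl and using 5 μl gives about 200 copies per reaction before losses. That's comfortably measurable. Filtration and extraction will lose some, but similarly in both batches.

I'd expect A and B to come out about equal, probably at several thousand copies/g and up to about 10,000 with good recovery, with overlapping values across livers and negative blanks.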